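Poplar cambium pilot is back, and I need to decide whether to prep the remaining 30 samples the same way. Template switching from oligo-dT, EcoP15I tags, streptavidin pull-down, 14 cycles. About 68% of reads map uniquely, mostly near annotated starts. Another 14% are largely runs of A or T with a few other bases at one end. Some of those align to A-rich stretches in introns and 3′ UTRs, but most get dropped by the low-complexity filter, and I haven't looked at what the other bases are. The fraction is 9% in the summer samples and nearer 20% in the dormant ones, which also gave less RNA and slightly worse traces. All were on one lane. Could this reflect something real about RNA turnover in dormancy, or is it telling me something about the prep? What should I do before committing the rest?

It's most likely the prep. Oligo-dT joined directly to the switching oligo gives A or T tags of normal size, and takes a larger share when RNA is scarce or degraded. The A-rich alignments are probably incidental, so I wouldn't infer turnover.

First, inspect those other bases in the untrimmed reads. Switching-oligo sequence, its Gs or the primer handle indicates artefact, whereas varied transcript sequence suggests short polyadenylated fragments, which extraction damage could also produce.

Then retest one summer and one dormant sample, plus a no-RNA control, with fivefold less oligo-dT and a 0.7× bead cleanup before EcoP15I digestion. If your oligo-dT is unmodified, also compare a 5′ biotin-TEG version, which may suppress primer-derived tags. It suits your pull-down provided the final PCR needs a handle unique to the switching oligo. If either helps, prep all 30 that way, with equal inputs and seasons mixed across batches. Otherwise, 68% is workable: filter these reads and sequence the dormant samples about 15% deeper.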